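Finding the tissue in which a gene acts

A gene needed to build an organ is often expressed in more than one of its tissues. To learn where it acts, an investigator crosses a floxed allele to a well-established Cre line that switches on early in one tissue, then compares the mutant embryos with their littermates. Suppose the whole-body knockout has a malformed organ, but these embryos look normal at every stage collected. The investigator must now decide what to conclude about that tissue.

Report only that no defect was detected in that genotype at those stages. Early Cre activity does not guarantee complete deletion, and cells that escape can sustain development, especially by supplying a secreted signal. Even a later driver may expose a phenotype that the standard one missed. Measure loss of the floxed exon in the target cells while the organ forms, and repeat with an independent driver. Reserve "dispensable" for timely, near-complete loss, preferably with both drivers agreeing. Experience varies between laboratories, so check your own pairing of driver and allele.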